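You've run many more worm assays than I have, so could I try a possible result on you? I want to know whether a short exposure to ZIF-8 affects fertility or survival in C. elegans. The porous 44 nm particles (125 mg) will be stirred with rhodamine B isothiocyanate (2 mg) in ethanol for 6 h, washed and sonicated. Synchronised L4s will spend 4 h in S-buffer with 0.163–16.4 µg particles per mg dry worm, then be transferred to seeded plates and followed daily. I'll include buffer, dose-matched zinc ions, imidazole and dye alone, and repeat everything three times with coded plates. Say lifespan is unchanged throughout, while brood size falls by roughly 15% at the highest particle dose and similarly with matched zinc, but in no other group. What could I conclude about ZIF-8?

If this conclusion proved wrong despite clean controls, I would look first at the labelling, because every particle group carries dye and the dye-only group cannot reveal altered dissolution. Yet 2 mg on 125 mg is at most 1.6% by mass, and less after washing. To mislead you, that loosely adsorbed material would have to substantially change zinc release over four hours. I would not expect it to seal a framework so readily attacked by phosphate and gut acid. A brood effect matching that of the full zinc dose also argues against much protection.

Working further back, I reach the buffer. S-buffer is mildly acidic and rich in phosphate, so the particles probably convert at least partly to zinc phosphate during exposure, and some of the added zinc ions will precipitate too. Both groups could therefore encounter similar zinc species without any control revealing it. I think that is likely, and it would matter for a claim about intact particles. It does not undo a finding about exposure to ZIF-8 in this medium, since decomposition is part of how the material delivers zinc. Powder diffraction of the solid after four hours would show how much framework remains.

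I would conclude that a four-hour L4 exposure to this preparation has no detectable effect on lifespan and reduces brood size modestly, by about 15%, only at 16.4 µg per mg dry worm. That corresponds to roughly 4.7 µg of zinc per mg. Released zinc is the likeliest cause, since matched zinc reproduces the effect while imidazole and dye do not, although similarity alone does not prove the mechanism. Nothing here requires a particle-specific toxicity, and I would expect unlabelled ZIF-8 to behave much the same under these conditions.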